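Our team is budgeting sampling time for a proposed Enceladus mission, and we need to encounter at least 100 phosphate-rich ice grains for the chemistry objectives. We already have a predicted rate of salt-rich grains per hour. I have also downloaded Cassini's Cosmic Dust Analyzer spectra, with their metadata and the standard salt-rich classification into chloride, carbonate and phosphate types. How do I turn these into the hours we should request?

Expected hours equal 100 divided by the product of your rate and p, the phosphate share. Take both counts for p only from impact-triggered spectra, about a third of the salt-rich set. When Na⁺ triggers recording, its line vanishes. Chlorides and carbonates still show telltale clusters, but phosphates seem to miss classification, so using everything could nearly triple your request. Few events support this, so test whether phosphate spectra cut just past Na⁺ still classify as salt-rich. Add margin for counting uncertainty, and show the unrestricted result as your pessimistic case.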